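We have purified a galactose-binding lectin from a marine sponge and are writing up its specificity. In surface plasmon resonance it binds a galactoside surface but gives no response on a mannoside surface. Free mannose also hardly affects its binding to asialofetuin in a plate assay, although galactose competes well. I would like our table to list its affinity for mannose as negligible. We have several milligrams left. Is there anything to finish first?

Measure free mannose binding by isothermal titration calorimetry. Both your assays would overlook a second site that encloses the anomeric hydroxyl, because the tether blocks entry and asialofetuin binds elsewhere. The frequency of such sites is unknown, but mannose could bind as strongly as galactose.

1. Titrate each sugar into about 50 µM lectin, using twenty 2 µL injections at 20–50 mM in matched buffer. Subtract sugar-into-buffer blanks, and aim to end severalfold above the dissociation constant, Kd.
2. If n[protein]/Kd is below about 1, fix the site number n at several plausible values and confirm that Kd barely moves.
3. Repeat any flat run at a different temperature, since binding sometimes produces little heat.
4. Calculate mannose-to-galactose ratios for Kd and for IC50, the half-inhibitory concentration. A far larger IC50 ratio suggests separate sites.
5. Test that by titrating mannose with saturating galactose in both cell and syringe. Independent binding should survive.

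Until then, report that the immobilised mannoside was not bound, mannose competed poorly, and its solution affinity is undetermined.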